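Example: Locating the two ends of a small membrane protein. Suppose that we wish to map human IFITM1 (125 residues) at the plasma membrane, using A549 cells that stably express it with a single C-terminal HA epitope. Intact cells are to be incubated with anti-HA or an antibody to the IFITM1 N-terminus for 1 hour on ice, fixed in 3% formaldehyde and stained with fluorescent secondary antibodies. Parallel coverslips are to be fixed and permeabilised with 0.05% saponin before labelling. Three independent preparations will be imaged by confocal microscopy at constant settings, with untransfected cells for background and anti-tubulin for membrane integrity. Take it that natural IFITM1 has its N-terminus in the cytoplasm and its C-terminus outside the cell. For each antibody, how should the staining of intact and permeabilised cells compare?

Antibodies cannot cross an intact plasma membrane, and ice suppresses endocytosis, so intact cells display only extracellular epitopes. Saponin opens up the cytoplasmic face and internal compartments as well.

Could the tag put the C-terminus on the wrong side? It would have to interfere with insertion of the transmembrane segment or with passage of the tail across the membrane. HA is only nine residues long, cannot form a membrane anchor, and has no positive charges to favour retention in the cytoplasm. It also lengthens an existing soluble tail, leaving the hydrophobic segments unchanged. The tagged protein should therefore keep its natural orientation.

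Untransfected cells set the background, including any endogenous IFITM1 seen by the N-terminal antibody, and tubulin should stain only after permeabilisation.

**Anti-HA should stain both preparations**, outlining the surface of intact cells and additionally revealing any internal pool in permeabilised cells. **The N-terminal antibody should stain only permeabilised cells**, labelling the plasma membrane and any internal pool, while intact cells remain at background.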